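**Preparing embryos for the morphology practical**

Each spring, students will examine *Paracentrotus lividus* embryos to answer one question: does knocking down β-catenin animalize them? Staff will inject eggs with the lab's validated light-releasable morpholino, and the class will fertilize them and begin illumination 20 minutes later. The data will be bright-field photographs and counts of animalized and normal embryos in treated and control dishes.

1. Match the schedule to the question. Release after fertilization misleads when the aim is to test whether skeletogenic genes need β-catenin, because their transcripts remain near control levels. That work requires a block before fertilization. This class scores only morphology, and most embryos released at 20 minutes look like those blocked beforehand, so the schedule is suitable.

2. Illuminate at the planned time with 365 nm light at 60 mW/cm² for 20 minutes. This frees the morpholino from its photocleavable partner.

3. Keep an irradiated uninjected dish and an unirradiated injected dish. They show what the light and the unreleased reagent each do alone. Up to about 40% of the latter embryos may gastrulate late, so do not count delay alone as animalization.

4. Have students word their conclusions in terms of body form, since an animalized embryo can still express dependent genes.

5. Compare the counts in the ordinary way. If most treated embryos are animalized and controls are not, accept that the knockdown animalizes them. No earlier treatment is needed.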